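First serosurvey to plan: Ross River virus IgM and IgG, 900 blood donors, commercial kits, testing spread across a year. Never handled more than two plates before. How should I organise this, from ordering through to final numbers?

Reserve one lot of each kit, with expiry beyond your last run. At about 90 samples per plate, order 13 plates each for IgM and IgG to cover practice and repeats. Check each lot first on 8 to 10 known sera, from negative to strong.

Freeze two aliquots per donor, ideally at -80 °C, recording age, sex, region and date. Stick to two plates per run, mixing regions and collection months where possible. Put a negative serum and an aliquoted weak positive pool with confirmed Ross River IgM or IgG on every plate, and chart the pool to catch drift. Repeat any plate where it isn't positive, since some IgM capture kits' controls pass even with failed antigen or detection antibody.

Decide beforehand how you'll count equivocals. Repeat those and all IgM positives in duplicate, and arrange neutralisation testing on a subset, since related alphaviruses can cross-react.

Report IgG prevalence with 95% confidence intervals, weighted to your population's age and sex. Give IgM separately, as persistence and false positives make it overstate recent infection.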